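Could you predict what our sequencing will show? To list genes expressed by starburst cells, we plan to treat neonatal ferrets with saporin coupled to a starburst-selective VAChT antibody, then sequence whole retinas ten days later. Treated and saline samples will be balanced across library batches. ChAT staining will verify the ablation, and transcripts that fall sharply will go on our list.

Batch effects would be most people's first concern, but your balanced libraries deal with them. The weaker link is defining a cell by subtraction, when only its own removal is verified. An antibody's preference in fixed tissue doesn't establish which developing cells its toxin will destroy, and everything destroyed contributes to the difference.

Here the subtraction covers the entire retina. VAChT-saporin can eliminate the great majority of horizontal cells in neonatal ferrets, matching the starburst loss, while photoreceptors look normal and most ganglion cells remain. The cause is unknown and the evidence is limited to one regimen. If yours behaves similarly, horizontal cell transcripts will plunge alongside cholinergic ones, and you will list them as starburst genes.

Before making libraries, section additional treated and control eyes vertically at the sequencing age. Alongside ChAT and Brn3a, use calretinin, which reveals both horizontal cell types in ferret. At matched eccentricity, count each class per millimeter and calculate its loss as 1 − (treated density / control density). Check any horizontal cell deficit with calbindin, since a silenced marker can resemble a dead cell. If both show depletion, call your list treatment-sensitive transcripts, and localize candidates in untreated retina before assigning any to starburst cells.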